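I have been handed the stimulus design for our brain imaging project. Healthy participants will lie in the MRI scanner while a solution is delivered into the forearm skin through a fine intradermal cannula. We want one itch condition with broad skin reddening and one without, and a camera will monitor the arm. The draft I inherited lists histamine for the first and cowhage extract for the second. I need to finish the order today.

Ordering from this draft would probably give me two flare conditions and a mislabelled brain contrast. Cowhage earns its flare-free reputation on spicules. Injected, it reddens roughly ten times the area, apparently because it reaches deeper mechano-insensitive C-fibres, and my cannula amounts to an injection. I will request 50 µL doses of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL instead. At that concentration, BAM8-22's possible local redness is acceptable. The evidence is thin, so I will confirm both with perfusion imaging, against vehicle and histamine, before booking the scanner.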